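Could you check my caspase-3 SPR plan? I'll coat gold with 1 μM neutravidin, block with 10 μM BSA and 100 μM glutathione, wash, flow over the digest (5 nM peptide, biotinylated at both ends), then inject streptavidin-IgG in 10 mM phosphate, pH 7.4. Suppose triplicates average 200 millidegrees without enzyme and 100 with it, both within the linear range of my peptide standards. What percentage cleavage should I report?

Let's follow the peptide from the tube to the signal. An intact molecule has two biotins, so one can anchor it to neutravidin while the other recruits streptavidin-IgG. Cleavage gives us two fragments with one biotin each. Both can be captured, but neither then has a biotin left for the label, and their own mass is negligible.

At capture, those fragments could compete with intact peptide and exaggerate cleavage. That needs a surface running short of sites. The digest contains the same total biotin as the control, and our standards are still responding linearly at that loading, so strong competition is unlikely. Some intact peptide may also bind the surface by both ends and become invisible. Well below saturation, that should affect about the same fraction in standards, control and digest, so it largely cancels.

Finally, the label could stick to the chip without peptide, particularly in a low-salt buffer. If we call that background B, cleavage is 100 divided by (200 minus B). A background of 10 millidegrees gives 53%, and 20 gives 56%, while we would need about 33 to reach 60%. With BSA covering exposed surface, glutathione filling gaps on the gold, and neutravidin being a fairly unsticky capture protein, a small background is likeliest. Our standards already account for it through their intercept, so it is not a hidden error.

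We should report about 50% cleavage, corresponding to roughly 2.5 nM of the original 5 nM remaining intact. For the final figure, we read both responses off the peptide standard line and calculate 100 × (1 − intact with enzyme/intact without enzyme), which includes any small offset.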